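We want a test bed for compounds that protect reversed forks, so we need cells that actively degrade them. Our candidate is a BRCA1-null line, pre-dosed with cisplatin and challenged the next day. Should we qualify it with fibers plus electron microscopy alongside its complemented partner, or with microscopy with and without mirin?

Your second option defines a process by what one inhibitor changes. Anything else the inhibitor does to the outcome then gets the same label. Near pH 7.0, the glutamate receptor blocker DL-AP5 also boosts an acid-sensing channel, so its effects on neurons needn't reflect glutamate receptors alone.

Mirin, besides preventing degradation, reduces detectable gaps behind forks and may push repriming forks toward reversal. Pre-dosing favors repriming, so rescue could qualify cells that give your compounds little to protect.

Take the first option. Label with IdU for 20 minutes, then CldU plus cisplatin for 60, and measure IdU on two-color fibers. Challenge alone should give roughly 30% shortening. Score reversal without mirin in the complemented cells. If pre-dosing lowers it there, increases gaps and leaves the null cells' tracts intact, screen under challenge alone.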